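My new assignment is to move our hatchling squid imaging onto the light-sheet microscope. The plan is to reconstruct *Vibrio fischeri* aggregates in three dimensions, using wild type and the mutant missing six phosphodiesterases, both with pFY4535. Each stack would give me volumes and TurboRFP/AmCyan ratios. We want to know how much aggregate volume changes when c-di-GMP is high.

The pairing of pFY4535 with the high-c-di-GMP mutant is what stands out. In squid, that combination gives small, diffuse groups, although the mutant aggregates when labeled with plain GFP. The cells themselves are arranged differently, so a light sheet would just reconstruct the misleading groups in more detail. Their ratios may not represent normal aggregates, and I'll withhold them. For volumes, I'll book separate hatchlings, give them each strain carrying only constitutive GFP, and image at three hours, counting the animals without aggregates too.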